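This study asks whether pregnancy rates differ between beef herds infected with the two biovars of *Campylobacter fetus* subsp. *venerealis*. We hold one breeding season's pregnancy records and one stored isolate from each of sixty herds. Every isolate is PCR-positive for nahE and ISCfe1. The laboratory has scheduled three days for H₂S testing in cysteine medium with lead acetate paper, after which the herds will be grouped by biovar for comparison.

The obvious analysis would split the herds by strip colour on day three. However, about one intermedius isolate in five is still negative then. Those herds would enter the venerealis group and could blur a real difference in fertility. We will therefore define the groups as follows.

Cultures will remain sealed and microaerobic at 37 °C for five days, beside an uninoculated control. Blackening at either 72 hours or five days will count as intermedius. The later reading catches most slow producers, and the remaining negatives will undergo L-cysteine transporter PCR, with 714 bp assigning intermedius and 310 bp assigning venerealis. Where a white strip conflicts with PCR, we will follow PCR and report both.

Negatives lacking PCR will be presumptive venerealis. Assuming no false positives, their probability of being intermedius is pm/(pm + 1 − p), where p is the intermedius proportion and m is the miss rate. Because support for the longer incubation is limited, we will estimate both from our own paired readings and PCR. Pregnancy rates will be compared only after the assignments are fixed.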